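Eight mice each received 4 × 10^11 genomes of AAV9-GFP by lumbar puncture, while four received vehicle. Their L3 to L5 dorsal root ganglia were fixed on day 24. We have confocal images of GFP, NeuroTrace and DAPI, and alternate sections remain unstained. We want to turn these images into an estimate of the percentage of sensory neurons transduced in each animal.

The standard estimate selects neurons on NeuroTrace and asks how many are green, but heavily transduced neurons can lose that stain and escape selection.

Suppose T neurons are present, a fraction p are positive, and a fraction m of those positives are unstained. We then outline N = T(1 − pm) neurons and find P = Tp(1 − m) positives. Thus P/N = p(1 − m)/(1 − pm). Hypothetically, p = 0.60 and m = 0.20 would read as about 55%.

Both counts lack the same Tpm cells. Since m is unknown, count them directly. After outlining blind with GFP hidden, search unsaturated GFP images for additional nucleated cells of neuronal size and shape, using one vehicle-derived threshold throughout. Call their number A, and report 100 × (P + A)/(N + A) together with 100 × P/N. This follows from the arithmetic but has not been validated.

Finally, T excludes neurons already replaced by satellite cell nodules, so no recount recovers them. Stain the alternate sections with hematoxylin and eosin and grade mononuclear cells and nodules blind. Where there is damage, the estimate applies to surviving neurons.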